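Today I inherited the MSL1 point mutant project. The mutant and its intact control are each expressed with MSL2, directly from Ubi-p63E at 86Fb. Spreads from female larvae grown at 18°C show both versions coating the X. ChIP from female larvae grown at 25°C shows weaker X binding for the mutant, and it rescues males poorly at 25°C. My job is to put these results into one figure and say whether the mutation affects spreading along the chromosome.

My first thought is that staining is just less sensitive to the defect. But the one reassuring assay is also the only one from the cool incubator. I cannot assume that a constitutive promoter holds protein constant, or borrow the GAL4/UAS rule that cold means less. With this promoter and site, MSL1 and MSL2 can both be higher at 18°C. Those beautiful spreads might reflect enough extra protein to cover a defect.

That expectation rests on one genotype and comes with no reliable size, so I need measurements. I will raise each line at both temperatures several independent times. I will blot female salivary glands for the spreads, the larval material used for ChIP, and male larvae from the rescue crosses.

I will probe for MSL1 and MSL2, with wild-type males as the endogenous reference. Two Ubi copies may already supply up to roughly triple the normal male MSL1 level. Nor can I count on the partner to limit things, since extra MSL1 raises MSL2.

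Each gel gets a twofold dilution series. I will work out R as MSL signal over loading control at 18°C, divided by the same quantity at 25°C. If the confidence interval for log R across rearings sits above zero, I have support for an increase. If R is near one, I should look elsewhere for the disagreement.

Should we need the mechanism, I will measure transgene RNA, try an unrelated Ubi-p63E reporter at 86Fb, and blot again without the partner transgene. That can wait.

What cannot wait is making spreads at 25°C, with mutant and control at equal copy number. If the mutant loses X coverage there while the control keeps it, the staining agrees with the ChIP. If coverage holds, rearing temperature does not explain the mismatch. I will build the figure once I have those slides.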